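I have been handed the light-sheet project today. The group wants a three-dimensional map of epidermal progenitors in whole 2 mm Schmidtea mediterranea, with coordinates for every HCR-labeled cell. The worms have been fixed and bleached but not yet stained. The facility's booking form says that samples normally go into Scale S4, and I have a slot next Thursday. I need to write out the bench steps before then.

Scale S4 on that form stands out, because it extinguishes HCR fluorescence whatever the microscope. I will ask whether the optics accept 80% glycerol.

My biggest gain should come earlier, from soaking the bleached worms in DEEP-Clear S1 at 37°C for half an hour before hybridization. That gives brighter cells and more even labeling inside. Proteinase K would chiefly improve entry and is redundant after S1. I will also wash off probes at room temperature, expecting about threefold more signal than at 37°C.

Support is narrow, so I will examine central planes and an irradiated negative first.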